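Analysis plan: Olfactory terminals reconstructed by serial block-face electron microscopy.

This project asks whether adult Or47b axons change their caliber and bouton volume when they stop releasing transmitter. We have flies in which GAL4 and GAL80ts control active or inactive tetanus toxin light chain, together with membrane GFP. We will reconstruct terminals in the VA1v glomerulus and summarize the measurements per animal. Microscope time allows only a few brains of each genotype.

Specimen preparation takes priority, because finer resolution cannot tell us why a terminal changed shape. The toxin can cause axons to bead and fragment, and a swelling from injury could be counted as an enlarged bouton. The customary week or more at 30°C, begun in young adults, invites this error. Comparison with inactive toxin would not correct it, since injury and silencing would both fall in the active group.

Our default will therefore be a low dose given late. Cultures and emerging adults will remain at 17°C until about adult day eight, when the axons are less susceptible. Four days at 27.5°C will follow, giving less toxin than full induction, with fixation around day 12. Controls will share every transfer.

That default derives from observations of just one receptor neuron type, and how much damage remains is unknown. Before embedding anything, we will vary age, temperature and duration in a confocal pilot. An observer unaware of treatment will grade GFP-labeled axons for beading, fragmentation and disappearance. Where these occur, we will delay, cool or shorten the shift. Siblings will undergo functional imaging of projection neurons to establish that output is blocked. The least intense schedule that achieves the block will supply the specimens, and we will not lengthen it to suit microscope bookings.

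The electron micrographs will also be graded blind for degeneration before reconstruction. We will then compare absolute calibers and volumes between genotypes, as normalizing within genotype would erase the difference of interest. If an odor arm is added, exposure will coincide with the warm days, and its volumes will be divided by the matching genotype's air median.

We will not assign effects to acetylcholine alone, because peptide release may also be blocked, or extend the findings to the earliest days of adulthood.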